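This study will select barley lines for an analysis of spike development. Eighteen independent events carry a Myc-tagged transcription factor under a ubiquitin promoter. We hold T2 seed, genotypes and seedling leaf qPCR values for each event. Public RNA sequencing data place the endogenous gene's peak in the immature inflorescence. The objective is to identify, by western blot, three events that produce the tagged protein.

Sampling. The primary material will be immature inflorescences, dissected at a single developmental stage, with transgene-positive siblings reserved for seed. A constitutively transcribed factor may persist at its native site while being degraded in leaves, so a leaf screen could misclassify productive events.

Pilot. Support for this tissue effect is qualitative and comes from another protein. We will therefore first blot inflorescence and expanded leaf from three transcript-rich events, alongside matching nontransgenic material. Transiently transfected protoplasts will serve solely to confirm that detection works. Leaves may replace inflorescences only if stable plants give consistent leaf bands.

Decision rule. Events will be compared at equal loading in the validated tissue. Absence of leaf signal will never be sufficient for exclusion.

Unresolved events. Where RNA is present without protein, that event's leaf protoplasts will receive 50 µM MG132 or DMSO vehicle, with harvests at zero, two and four hours. Signal confined to MG132 samples will be read as suggesting proteasomal turnover, which inhibitors in the extraction buffer cannot reverse.

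Function. Activity will be assessed against an untagged construct, because band strength may not predict phenotype.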